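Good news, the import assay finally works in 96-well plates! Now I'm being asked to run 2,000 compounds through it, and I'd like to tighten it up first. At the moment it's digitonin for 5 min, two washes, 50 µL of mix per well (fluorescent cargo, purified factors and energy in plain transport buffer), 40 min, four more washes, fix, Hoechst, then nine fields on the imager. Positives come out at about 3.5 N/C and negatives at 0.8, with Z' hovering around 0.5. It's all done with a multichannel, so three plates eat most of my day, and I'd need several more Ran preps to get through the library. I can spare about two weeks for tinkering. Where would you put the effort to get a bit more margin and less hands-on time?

I'd put most of the effort into removing washes, then into shrinking the reaction. Your window is already good, so Z' is probably limited by scatter, and six washes on permeabilized cells are a likely source.

1. Start by running a plate of interleaved positives and negatives. Drift in pipetting order points to timing, bad edges to temperature or evaporation, and patchy cell counts to seeding or washing.

2. Try fixing straight into the reaction with an equal volume of 8% formaldehyde in transport buffer, including Hoechst, then washing once or twice. This also gives a sharp stop. Free cargo may get fixed in place, so compare it with one wash before fixation, which is your fallback. Test a single wash after digitonin too, checking that the no-factor control stays low.

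3. Cut the mix to 30 µL, or 15 to 20 µL in half-area plates. Then titrate Ran and receptor, and choose a time when import is still rising, since a saturated assay hides weak inhibitors. Include NTF2 if you don't already, as it helps Ran go further.

4. Compare plain buffer with 1 to 2 mg/mL BSA, which limits protein loss to plastic. Much more can soak up compounds. If cargo lingers in the cytoplasm, test 0.01% Triton X-100 in the mix, which can reduce sticking and raise N/C without opening nuclei. It may not suit your cargo and cells, so keep it only if Z' improves and nuclei still exclude a cargo-sized dextran after the full incubation. Also try 250 mM sucrose or a few percent of an inert polymer such as Ficoll, which may keep the nuclei in better shape.

5. Reanalyze your existing images using three or four fields. A few hundred nuclei per well is usually plenty.

6. Borrow a bulk dispenser or electronic multichannel, dispense slowly against the wall, and keep the same order at every step.

Spend the second week running the combined protocol on three separate days at your final DMSO concentration, with wheat germ agglutinin as an inhibitor control. At 80 compounds per plate you need 25 plates, or about 50 mL of mix at 20 µL per well. Pool enough Ran for twice that and freeze single-use aliquots, so one batch covers dead volume and retests.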